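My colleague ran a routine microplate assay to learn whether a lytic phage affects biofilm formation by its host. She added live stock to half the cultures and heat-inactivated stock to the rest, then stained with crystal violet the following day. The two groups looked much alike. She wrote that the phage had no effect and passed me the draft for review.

The conclusion is premature. Inactivated stock can stimulate biofilm, so both groups may have risen. Such a baseline conceals increases and overstates decreases.

I advised repeating the assay with additional wells receiving an equal volume of plain medium. Within each experiment, she should subtract blanks, divide the live-stock mean by the plain-medium mean, and do likewise for heated stock, presenting it as a second treatment. Reports from different groups conflict, so she should see whether her own heated-to-medium ratio is near one before calling that control neutral.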